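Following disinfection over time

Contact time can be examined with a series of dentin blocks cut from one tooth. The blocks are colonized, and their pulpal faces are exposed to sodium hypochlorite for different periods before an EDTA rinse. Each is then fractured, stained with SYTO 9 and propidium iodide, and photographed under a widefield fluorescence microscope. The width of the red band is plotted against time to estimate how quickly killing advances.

Taken at face value, the slope may report the advance of collagen damage as the advance of bacterial death. Hypochlorite, particularly with EDTA, leaves a porous matrix that can stain red without bacteria, most brightly at the exposed face. Both band width and red/total fluorescence may be inflated. A time-zero block cannot supply the background, because the damage itself can grow with exposure.

The design therefore needs a second, uninfected time series. Cut and clean all blocks without hypochlorite, using saline, minimal sonically activated 17% EDTA and an ultrapure water rinse. Pair each colonized block with a sterile one, and give both the same contact time, final rinse, stain and camera settings. Compare their red profiles depth by depth. Published support for the artifact is narrow and mainly descriptive, so no standard deduction can replace these pairs.

Define the killing front only from red cells resolved within tubules, and confirm that this definition yields essentially no front in sterile blocks. Widefield blur may prevent that separation. In that case, describe the fluorescence as confounded and culture dentin sampled at successive depths.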